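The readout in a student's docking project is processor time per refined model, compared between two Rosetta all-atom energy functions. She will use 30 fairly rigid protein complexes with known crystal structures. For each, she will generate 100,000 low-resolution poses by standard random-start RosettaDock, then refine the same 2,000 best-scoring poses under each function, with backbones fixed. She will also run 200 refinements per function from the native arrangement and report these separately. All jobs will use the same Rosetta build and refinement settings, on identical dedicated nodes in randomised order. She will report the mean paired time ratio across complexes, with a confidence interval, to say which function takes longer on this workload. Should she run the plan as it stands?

The claim at stake is which energy function takes longer on a specified workload, so the possible weaknesses matter only insofar as they distort that comparison.

The most obvious is that random-start docking may place few near-native poses among the best 2,000. That would trouble a study of accuracy, but an incorrect pose still undergoes packing and minimisation, and its cost is a real part of docking. Native-like interfaces might cost a different amount, which the separately reported native refinements will indicate.

A subtler concern is that identical settings need not produce identical work. One function may need more minimiser steps, or send a different share of poses through any score-dependent filters. This would confound a claim about the cost of a single energy evaluation. Her readout, however, is time per refined model, and such behaviour is part of what choosing that function costs. Both functions also receive the same poses, selected before either is applied.

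Timing artefacts appear well contained. All-atom refinement typically takes tens of seconds to minutes, far above timer resolution, and start-up costs of seconds are small across a batch. The common build, identical dedicated nodes and randomised order deal with compiler differences, contention and drift.

The scale is also reasonable. The plan involves 132,000 refinements, or about 2,200 processor hours at a minute each, with the three million low-resolution poses plausibly adding a similar amount. That is a matter of days on a hundred cores.

As for precision, averaging 2,000 refinements reduces independent run-to-run noise about 45-fold, so differences between complexes should dominate the uncertainty. She rightly treats the complex as the unit, and paired ratios stop the largest proteins from dominating. If the ratios had a standard deviation of 0.1, thirty complexes would give a 95% interval of about ±0.04, narrow enough to resolve a difference of practical interest.

None of these concerns undermines a conclusion restricted to this workload. She should run the plan as it stands.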